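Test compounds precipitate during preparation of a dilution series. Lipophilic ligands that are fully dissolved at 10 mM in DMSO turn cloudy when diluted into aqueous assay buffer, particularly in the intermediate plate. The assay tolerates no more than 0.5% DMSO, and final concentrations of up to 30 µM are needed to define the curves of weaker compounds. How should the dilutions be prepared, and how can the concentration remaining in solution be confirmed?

Make the serial dilutions in neat DMSO and transfer them straight into the final assay mixture. The aqueous intermediate is the likeliest problem, since a 10-fold intermediate has to hold 300 µM compound in mostly water.

1. Prepare the series at 200 times the final concentration. A 6 mM top stock gives 30 µM at 0.5% DMSO. Use the same DMSO concentration in all wells, including controls.

2. Add 1 µL per 200 µL final volume and mix immediately, using buffer at assay temperature. Smaller assays may need acoustic or pin transfer. If an aqueous intermediate is unavoidable, make it only twice the final concentration (60 µM in 1% DMSO) and use it promptly.

3. If cloudiness persists, try 0.1% BSA, about 0.01% Pluronic F-127, or hydroxypropyl-beta-cyclodextrin. These can reduce the free concentration, so check assay tolerance and the potency of a lipophilic reference ligand.

4. Screen for precipitation in a mock plate without cells or membranes, using the real buffer, temperature and incubation time. Nephelometry is best, although absorbance at around 650 nm detects heavy precipitation. A well that looks clear can still contain aggregates.

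5. Measure what remains dissolved at the start and end of the incubation. Centrifuge samples of the top three concentrations at about 15,000 to 20,000 g for 20 minutes at assay temperature. Dilute the supernatant into acetonitrile and quantify it by HPLC-UV or LC-MS against fully dissolved standards in matching solvent. Include a well-mixed, unspun sample, since loss only after spinning indicates precipitation, while loss in both suggests adsorption. Avoid filters, which can bind these compounds. With BSA present, measuring free compound requires equilibrium dialysis.

Some compounds simply won't stay dissolved at 30 µM. Exclude concentrations above their measured solubility, because precipitation can create a false plateau. Constrain the curve to a control-defined plateau only where justified, as in competition binding, or report the IC50 or EC50 as greater than the highest soluble concentration.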